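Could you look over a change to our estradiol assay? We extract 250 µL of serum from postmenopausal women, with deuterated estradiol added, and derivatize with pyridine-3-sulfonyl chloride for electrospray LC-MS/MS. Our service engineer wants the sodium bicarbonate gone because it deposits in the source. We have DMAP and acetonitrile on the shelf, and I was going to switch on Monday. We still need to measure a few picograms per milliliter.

A quick DMAP run could show normal internal standard ratios while concealing a quantification limit two to three times higher. Expect under half your usual product, or about 70% for dansylation. DMAP suits the activated aryl fluoride MPDNP-F, but bases must be matched to reagents.

Order quinuclidine free base, which should perform like your buffer. Add it in acetonitrile, covering the HCl released plus any hydrochloride, and optimize from 60 °C for 15 minutes. This advice rests on sparse evidence, so confirm that equal estradiol spikes give similar absolute areas with quinuclidine and buffer after identical desalting.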